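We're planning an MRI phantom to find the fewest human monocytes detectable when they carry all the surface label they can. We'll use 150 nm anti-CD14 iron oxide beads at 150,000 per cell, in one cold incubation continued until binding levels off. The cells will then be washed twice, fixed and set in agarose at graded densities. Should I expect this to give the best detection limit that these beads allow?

Stray beads darkening the gel would be most people's worry, but your two washes should remove nearly all of them.

The weaker assumption is that a process has reached its limit because it has stopped while material is left over. Leftovers only prove an excess if they are as usable as what was consumed. In a mixed population the most reactive members go first, and uptake can stall with plenty of room remaining.

Your monocytes may do this to the beads, taking the minority with enough well-oriented antibody and leaving the poor binders. Nobody should treat that mechanism as settled, but one incubation can leave monocytes with only a third to a half of what they can hold. Each cell would bring less iron into the phantom, so expect a needlessly pessimistic detection limit, which might persuade you to abandon a workable label.

Maximal loading takes repeated portions of fresh beads. The first plateau can arrive with some 95% of them unbound, and waiting longer in that suspension is unlikely to help much. Give a million cells your planned dose in 100 µL of cold PBS with BSA for 30 minutes at 4°C, mixing occasionally. Spin for 10 minutes at 300 × g, remove the liquid and start again with unused beads. Measure iron in washed samples from one to five rounds, expecting to need about three, and cast the phantom with cells whose iron content has stopped climbing.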